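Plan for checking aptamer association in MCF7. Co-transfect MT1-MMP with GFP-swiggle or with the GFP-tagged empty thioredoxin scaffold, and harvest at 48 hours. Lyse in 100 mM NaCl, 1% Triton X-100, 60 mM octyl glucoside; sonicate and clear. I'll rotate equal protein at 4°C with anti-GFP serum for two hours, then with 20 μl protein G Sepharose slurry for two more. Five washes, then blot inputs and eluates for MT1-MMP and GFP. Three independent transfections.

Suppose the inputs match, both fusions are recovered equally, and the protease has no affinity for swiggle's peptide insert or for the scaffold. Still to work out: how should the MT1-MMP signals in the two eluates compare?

If the protease binds neither the insert nor the scaffold, I need to ask how else it could reach an eluate, and whether any such route favours one tube.

The obvious route is sticking to the Sepharose or the antibodies. An overexpressed membrane protein can do that, so I wouldn't be surprised by a trace on a long exposure. But both tubes have the same amount of protease, serum and beads, and both get five washes. To mimic a specific interaction, the sticking would have to be several times greater with swiggle. Equal recovery of two nearly identical fusions, neither with any affinity for the protease, gives me no good reason to expect that.

Could MT1-MMP ride down in a membrane fragment or aggregate? It does partition into domains that resist cold Triton, but 60 mM octyl glucoside is well above its critical micelle concentration and is good at dissolving them. Sonication and clearing should remove most of what remains. Any surviving fragments would also have to associate preferentially with swiggle, which seems unlikely.

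Then there is the blot itself. Eluted antibody heavy chain runs at roughly 50 to 55 kDa, close to MT1-MMP at around 60 kDa, and could show up if my secondary antibody recognises it. That band would be equal in both lanes, so it could obscure a faint signal without creating enrichment. A light-chain-specific secondary would deal with it if needed.

I therefore expect the MT1-MMP signals in the two eluates to be about the same, both absent or at faint background, despite clear protease bands in the inputs and strong, matched GFP bands in the eluates. The swiggle-to-scaffold ratio may wander because both numbers are near zero, but there should be no reproducible enrichment across the three transfections. The experiment should correctly report no specific association.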